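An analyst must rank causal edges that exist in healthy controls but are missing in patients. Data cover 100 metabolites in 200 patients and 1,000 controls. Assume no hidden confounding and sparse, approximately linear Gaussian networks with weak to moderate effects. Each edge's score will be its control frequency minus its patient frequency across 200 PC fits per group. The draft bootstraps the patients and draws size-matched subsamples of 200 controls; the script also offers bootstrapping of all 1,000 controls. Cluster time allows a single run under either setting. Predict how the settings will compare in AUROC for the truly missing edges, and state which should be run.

A hundred metabolites give 4,950 possible pairs, and in a sparse network most are unconnected in both groups. A truly missing edge has to outrank those many empty pairs as well as the much smaller set of shared edges. Its patient frequency should be low under either setting, so its score depends heavily on how often the controls recover it.

Take a weak edge with a partial correlation of 0.15. Its expected Fisher statistic is about 2.1 with 200 observations and 4.8 with 1,000. At an illustrative threshold of 0.01, it passes a single test roughly a third of the time in the first case and almost always in the second. PC requires it to survive several tests, which makes the smaller sample's position worse. Repeated subsampling does eventually use every control, but weak missing edges still receive small frequencies, and subtracting noisy patient frequencies can drop them among or below the empty pairs.

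The attraction of matching is that it roughly equalizes power. With all 1,000 controls, a weak shared edge may appear reliably in controls and only occasionally in patients, earning a misleadingly high score. That is a real risk near the top of the list. However, AUROC depends on ordering, so shared edges need not score zero. They will generally retain higher patient frequencies than missing edges and so tend to rank below them. Where patients barely detect a shared edge, matching cannot supply the absent information either. It mostly lowers that edge's score along with those of equally weak missing edges.

Bootstrapping also admits extra spurious edges by adding resampling noise to chance correlations, but their control frequencies should mostly stay well below those of real edges. Hidden confounding and strong nonlinearity are excluded by assumption, so neither changes the comparison.

I expect the full control sample to give the higher AUROC over all pairs, because better separation from thousands of empty pairs should outweigh added confusion with some shared edges. The margin will narrow if most effects are moderate. Run the bootstrap of all 1,000 controls.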